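A microbiome researcher would naturally assume that finding most of a pathway's genes means finding the pathway. Yet stool from people with short bowel syndrome can contain several genes for bile acid conversion with almost none of the products. Other bacteria probably supply similar genes.

Neuroanatomists face something comparable with SMI-32, an antibody used to pick out the cortex's pyramidal neurons. In macaques it also marks some cells that are probably interneurons, whose properties can then be misattributed. Both fields are detecting something real that has more than one owner.

Consider a proposal from a blood bank.

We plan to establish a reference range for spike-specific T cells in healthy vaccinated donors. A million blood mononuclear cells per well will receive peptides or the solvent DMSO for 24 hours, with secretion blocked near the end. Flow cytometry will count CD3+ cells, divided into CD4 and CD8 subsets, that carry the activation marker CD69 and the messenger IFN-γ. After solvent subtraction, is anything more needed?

Here too, a signature is accepted as proof of its source, so additional sources will inflate the total. IFN-γ stands where the genes and antibody stood, and cells that never recognised a peptide are the other owners. The reference range would be set too high.

The mechanism is peculiar to immunology. Within a day, IFN-γ from specific T cells rouses natural killer, γδ and mucosal-associated invariant T (MAIT) cells, which can end up as most of its producers. They display CD69 too, and solvent wells cannot reveal a reaction that needs peptide to begin. The bank should either shorten stimulation to about eight hours or extend its panel. After CD3 selection removes natural killer cells, it should exclude TCRγδ+ cells and Vα7.2+CD161-high MAIT cells, and then count CD4 and CD8 responders.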